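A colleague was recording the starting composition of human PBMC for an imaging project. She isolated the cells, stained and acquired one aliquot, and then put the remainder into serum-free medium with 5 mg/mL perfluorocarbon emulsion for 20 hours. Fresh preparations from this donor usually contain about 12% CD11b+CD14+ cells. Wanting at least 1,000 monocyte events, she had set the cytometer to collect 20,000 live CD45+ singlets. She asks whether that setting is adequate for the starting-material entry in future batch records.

Establish first when the measured cells left the preparation. Her aliquot was stained and acquired before any emulsion was added, so the donor's usual fresh frequency is the right basis for planning, and her setting is sound.

The timing matters because PBMC harvested after a night with perfluorocarbon emulsion can show roughly a tenth of the monocyte frequency of matched unlabeled cultures, even when viability looks normal. Such samples need far more events. Nothing that later happens in the flask can affect a tube that has already been run.

The ordinary calculation therefore applies. Divide the target count by the expected fraction: 1,000 / 0.12 is about 8,300 live CD45+ singlets. Her 20,000 events should contain about 2,400 monocytes, and she would still reach her target if a preparation contained only 5%.

She should keep the setting, apply her usual singlet, viability and CD45 gates, and enter the CD11b+CD14+ percentage as the composition before labeling. This entry needs no additional allowance or paired cultures.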